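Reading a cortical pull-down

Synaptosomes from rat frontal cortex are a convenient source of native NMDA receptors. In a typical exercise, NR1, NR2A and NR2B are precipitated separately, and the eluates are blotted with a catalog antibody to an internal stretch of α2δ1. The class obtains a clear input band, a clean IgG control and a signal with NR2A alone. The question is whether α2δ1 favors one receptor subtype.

Such patterns arise either from selective binding or from an antibody that sees only some bound pools of α2δ1, perhaps because their sugars differ. The input cannot distinguish these explanations. Support for the second is still slight, so test it by running each eluate on replicate blots for the α2 N terminus and δ1, with input and IgG lanes. Accept an association wherever both consistently exceed IgG, regardless of the internal probe. Conclude that only NR2A detectably associates when the other baits are well captured yet negative with every antibody.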